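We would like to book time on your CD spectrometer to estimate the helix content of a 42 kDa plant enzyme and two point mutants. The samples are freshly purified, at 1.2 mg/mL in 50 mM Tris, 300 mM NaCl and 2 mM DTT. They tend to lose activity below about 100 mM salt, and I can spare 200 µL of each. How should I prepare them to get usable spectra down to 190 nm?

Exchange into 10 mM potassium phosphate with 150 mM NaF at your usual pH. Fluoride maintains ionic strength, whereas chloride, Tris and DTT absorb strongly near 190 nm. Check activity afterward, since fluoride inhibits some enzymes, and use 50 mM sodium sulfate instead if needed.

Pass 100 µL of each through a spin desalting column twice on the day, dilute to 0.1 to 0.15 mg/mL and spin out aggregates. That gives enough for a 1 mm cell (about 300 µL). Remeasure concentration by A280, because helix estimates depend on it, and bring matching buffer for blanks. If a reductant is essential, use 0.2 mM TCEP.

Should the proteins need chloride, use about 1 mg/mL in phosphate with 100 mM NaCl in a 0.1 mm cell, which may stop nearer 195 nm.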